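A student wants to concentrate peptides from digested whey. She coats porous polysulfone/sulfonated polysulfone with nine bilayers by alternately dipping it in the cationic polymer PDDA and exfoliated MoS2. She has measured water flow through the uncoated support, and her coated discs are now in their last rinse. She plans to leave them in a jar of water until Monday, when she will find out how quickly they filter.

**What should she do before the discs go into the jar?**

She should dry them for 10 minutes at 60 °C and then immerse them. Staying wet protects against restacking, but a never-dried coating may lift off this support because electrostatic attraction is not always enough. She must stop before the support dehydrates, or it will lose its permeability.

**How much flow will she give up, and could she give up less?**

With free PDDA, she should expect to lose around two fifths, apparently in part because the polymer leaves MoS2 aggregates that restack. A nanosheet polycation matching the MoS2 in size, such as PDDA-functionalized reduced graphene oxide, should roughly halve that loss.

**How can she tell whether the treatment worked?**

The evidence for adhesion is visual and narrow, so she should soak dried and undried discs and look for loose film or bald spots. She should also confirm that steady-state polyethylene glycol rejection holds over the weekend. High flux proves little, since a partly stripped disc also filters quickly.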